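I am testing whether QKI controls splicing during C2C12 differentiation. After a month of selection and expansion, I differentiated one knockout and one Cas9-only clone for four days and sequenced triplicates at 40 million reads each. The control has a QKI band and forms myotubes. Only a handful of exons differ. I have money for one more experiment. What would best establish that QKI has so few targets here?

Most people would sequence more deeply, but that only sharpens the comparison between these two clones. A selected control might keep enough QKI to differentiate while having too little to regulate most targets. Your handful could be just the most sensitive exons.

Spend first on a quantitative western. Differentiate parental C2C12, several control clones and the knockout side by side. Load them on one gel with a twofold dilution series of parental lysate, and include a loading control and a differentiation marker such as myogenin. Interpolate each clone's QKI from the series.

If your control is low, replace it with one near the parental level. In either case, add parental RNA and measure included/(included + skipped) by RT-PCR for several recognized QKI exons. Should the parental cells differ from both clones, re-express QKI stepwise up to their level to separate dosage from other clonal changes.

Low expression in controls is thinly documented, and compensation could also explain your result, so try acute depletion in parental cells. A short target list becomes credible when the control matches them, known targets respond and depletion agrees.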